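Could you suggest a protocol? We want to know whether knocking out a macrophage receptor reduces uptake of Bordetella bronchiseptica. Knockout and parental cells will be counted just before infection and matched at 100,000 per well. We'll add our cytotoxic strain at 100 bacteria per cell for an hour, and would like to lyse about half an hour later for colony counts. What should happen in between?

Unequal growth of the two lines is the obvious worry, but matching the cells at infection covers it. I'd think harder about reading entry from total recovery, because material stuck beside a compartment is recovered along with its contents. Virologists meet this when cellular RNA survives purification and digestion next to virus shells and is taken for packaged cargo.

For you, any live bacterium left on a macrophage will be scored as engulfed. Both lines will read high, and you could dismiss a receptor that matters.

Use gentamicin in that half hour, starting at 1 mg/mL, which is 20 µL of 50 mg/mL stock per final mL. B. bronchiseptica can need that much, tenfold the enteric dose, and internal recovery may be a mere 0.01% of input. Verify it for your strain by treating the whole inoculum, cell-free, with 0.25 to 2 mg/mL, then washing and plating all of it. Pick the lowest dose that consistently leaves no survivors. Don't centrifuge at infection, or damaged macrophages may let the drug in.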